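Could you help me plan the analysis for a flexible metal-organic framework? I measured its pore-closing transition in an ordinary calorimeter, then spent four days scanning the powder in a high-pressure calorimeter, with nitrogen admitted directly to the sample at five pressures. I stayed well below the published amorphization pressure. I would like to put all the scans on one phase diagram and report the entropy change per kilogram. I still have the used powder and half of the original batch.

Start by putting the used powder back in the ordinary calorimeter. Gas that enters the pores can change a framework lastingly within hours, moving its transition by tens of kelvin and deactivating much of its mass, partly as a dense polymorph. Amorphization thresholds depend on the medium, so your two sets of scans may describe different materials.

1. Scan the used powder widely at ambient pressure, looking for a weak, displaced peak.

2. Record diffraction on fresh powder above and below its transition. Quantify what never transforms, and check particle size, since coarse crystals may not switch.

3. Repeat that diffraction on the used powder. Calculate the active fraction f = 1 − w(dense) − w(untransformed), with both w values expressed as fractions of total mass.

4. Report both ΔS(total) and ΔS(active) = ΔS(total)/f. The first predicts what a calorimeter will show. The second is a lower bound if some inactive material escapes quantification.

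5. Expose fresh portions for increasing times, from hours to a day or more, until their ambient results level off. This shows which early scans caught a changing sample.

6. Pair the pressure data with the ambient measurement made after exposure, but fit dT/dp to pressurized points only. Some gas probably escapes on decompression, so even the recovered powder may lie off that line.

7. Compare the slope with Δv/ΔS(active), where Δv is the specific volume change, and compare isobaric heats with isothermal pressure sweeps. Falling heat with a nearly steady slope suggests growing inactive mass.

Recheck the powder before reuse, and do not expect evacuation to reverse dense-phase formation. If you want the empty framework's behavior, use fresh powder in a non-penetrating fluid. The evidence comes from one framework in nitrogen, with gas loading inferred, so let your exposure series decide how much this matters.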